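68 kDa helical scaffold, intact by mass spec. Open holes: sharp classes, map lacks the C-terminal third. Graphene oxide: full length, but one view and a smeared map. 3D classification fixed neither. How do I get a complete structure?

The C-terminal third is probably unfolding at the air-water interface, though graphene oxide may instead be stabilizing a flexible region. Your open-hole data may hide an intact minority that 3D classification missed. I'd try these in order:

1. Take the full open-hole stack, including rejects, remove the dominant truncated classes and repeat 2D with more classes until no new complete views appear. Keep even sparse classes showing helices and the C-terminus, using graphene oxide classes for comparison.
2. If these add views, merge only intact particles from both datasets, remove duplicates and refine. Check directional FSC, and select more tightly if the tail weakens. If the new views are scarce, collect more untilted in thin ice.
3. If none appear, trial 30 to 35 degrees tilt on graphene oxide, with patch CTF estimation. Tilting costs signal, so check the map improves before collecting more.
4. Screen open holes with 4 to 8 mM CHAPSO, added just before freezing, at around 5 mg/mL protein.
5. Use polylysine-coated or amino-functionalized graphene oxide to change which face binds.

If the tail stays missing with detergent, try mild BS3 crosslinking or a Fab against it.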